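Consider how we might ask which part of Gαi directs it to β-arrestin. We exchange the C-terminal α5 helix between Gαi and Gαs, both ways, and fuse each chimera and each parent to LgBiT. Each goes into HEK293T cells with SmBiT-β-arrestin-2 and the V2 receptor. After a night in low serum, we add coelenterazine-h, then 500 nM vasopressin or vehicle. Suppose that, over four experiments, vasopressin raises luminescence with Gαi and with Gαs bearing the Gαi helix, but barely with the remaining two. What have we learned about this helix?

Let's line up the four constructs. Both with the Gαi helix respond, and both with the Gαs helix barely do, whichever body they have. The response follows the helix.

Could the swap just damage the protein? That might explain the silent Gαi chimera, so we should check its expression, but damage is a poor explanation for Gαs gaining a response. Expression differences would have to track the helix in both backgrounds and nearly erase the signal, which is unlikely.

We should also remember that α5 is the main receptor contact, and V2 normally activates Gs. Could activation simply release the nonresponders from the membrane, away from arriving β-arrestin? That could contribute for Gαs, but the Gαi body keeps its N-terminal myristoyl anchor, so escape is a weaker explanation there. The helix could still act by changing how the receptor holds or activates Gα.

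We have learned that α5 is a transferable determinant of vasopressin-induced proximity to β-arrestin-2. The Gαi helix is needed in Gαi, in that the Gαs version cannot replace it, and is sufficient to confer the response on Gαs. Whether it touches β-arrestin itself or works through the receptor is a separate question.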